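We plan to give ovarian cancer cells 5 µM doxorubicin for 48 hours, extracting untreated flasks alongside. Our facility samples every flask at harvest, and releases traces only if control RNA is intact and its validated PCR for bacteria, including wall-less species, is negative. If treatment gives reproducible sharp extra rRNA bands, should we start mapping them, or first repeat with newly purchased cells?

Rough extraction is the usual fear, but intact controls processed alongside argue against it.

The subtler issue is that all your replicates descend from one stock, whose hidden activities could pass for treatment effects. Proteins made in E. coli, for instance, can arrive already phosphorylated, probably by bacterial enzymes, and the kinase under test gets the credit. With rRNA, the corresponding trouble is Mycoplasma, which can turn the usual drug-induced smear into a few crisp bands. That requires infected cultures, however, and your facility's PCR covers these wall-less bacteria in the very flasks you harvest.

Sharp bands call for a Mycoplasma test before interpretation, and yours will already have passed one, so start mapping. Run northern blots with probes for both ends of 28S rRNA to check where the fragments originate, and pursue specific cleavage in the cells you have, keeping apoptosis among the candidates.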